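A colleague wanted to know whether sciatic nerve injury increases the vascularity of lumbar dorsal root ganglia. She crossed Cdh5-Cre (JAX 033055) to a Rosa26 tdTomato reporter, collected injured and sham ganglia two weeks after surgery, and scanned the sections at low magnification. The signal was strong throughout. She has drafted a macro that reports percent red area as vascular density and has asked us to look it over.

Most people would start by thresholding the red channel, just as she did. With this driver, however, expect nearly all dorsal root ganglion neurons to be red too. The promoter is probably active briefly in their embryonic lineage, and excision lasts for life. Her macro could therefore report a change in neuronal size as a change in vascularity.

She should stain spare sections, plus ganglia from several untreated adults, for NeuN and CD31, then count the fraction of neurons containing tdTomato. Vessels provide the positive control, and reporter-negative littermates reveal autofluorescence. Large, round, red cells with NeuN staining confirm the problem. This count matters because the evidence comes from one strain and one Rosa26 allele, and her reporter may differ.

She should then calculate vascular density as the area of CD31-positive tubes divided by ganglion area. Simply erasing the round cells would leave any labeled axons to pass as capillaries. If she needs a genetic label later, Tie2-Cre (JAX 008863) spares these neurons, although it also marks blood lineages.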